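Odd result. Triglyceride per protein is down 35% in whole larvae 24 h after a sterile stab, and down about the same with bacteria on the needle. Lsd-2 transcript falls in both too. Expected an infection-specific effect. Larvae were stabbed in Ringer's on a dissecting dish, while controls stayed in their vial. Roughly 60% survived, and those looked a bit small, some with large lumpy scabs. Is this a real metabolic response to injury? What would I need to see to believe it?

The drop may be real, but my bet is that badly injured larvae stopped feeding and fell behind. A clean puncture should leave about 80 to 90% alive with small, neat scabs. Your survival and lumpy scabs suggest that fat body or gut came through the hole, which happens readily when these pressurized larvae are stabbed in saline.

Lost fat body could itself lower both triglyceride and whole-animal Lsd-2, so their agreement doesn't establish regulation. Your controls also skipped the handling and time off food. Any of these could mask an infection effect, though clean sterile wounds can also shift lipid metabolism much as infection does.

I'd repeat it this way:

1. Use early third instars from a 2 to 4 h egg lay, so they won't be wandering at collection.
2. Rinse, then prick shallowly with a fine pin under mineral oil, which helps keep the organs in. Dip the septic group in bacteria beforehand. Hold larvae, mocks included, in oil on ice for ten minutes before returning them to food. Discard any with protruding tissue and record how many, to check that the oil helps.
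3. Compare untouched, mock handled, sterile and septic groups, plus mock handled larvae kept on plain agar as a starvation reference.
4. Put some from each fed group on blue food for 30 minutes at about 2, 6 and 24 h. Emptier guts after wounding are the quickest sign of a feeding problem.
5. Collect at 6 and 24 h, with four or five pools of five larvae per group, on three separate days. Record size, and report triglyceride and protein per larva as well as the ratio, subtracting free glycerol.

I'd believe it if the drop persisted against mock controls in cleanly wounded larvae that survive, feed and grow normally, ideally with smaller lipid droplets in intact fat body. If it disappears with clean wounds, it was severe damage. If mocks drop too, it was handling. If wounded larvae still eat less, compare wounded and mock animals with both kept off food for 6 to 12 h.

Before ruling out an infection effect, confirm infection by measuring your bacterium's 16S rRNA against uninfected larvae, and check for induction of Diptericin (Gram-negatives) or Drosomycin (M. luteus) above the sterile stab.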